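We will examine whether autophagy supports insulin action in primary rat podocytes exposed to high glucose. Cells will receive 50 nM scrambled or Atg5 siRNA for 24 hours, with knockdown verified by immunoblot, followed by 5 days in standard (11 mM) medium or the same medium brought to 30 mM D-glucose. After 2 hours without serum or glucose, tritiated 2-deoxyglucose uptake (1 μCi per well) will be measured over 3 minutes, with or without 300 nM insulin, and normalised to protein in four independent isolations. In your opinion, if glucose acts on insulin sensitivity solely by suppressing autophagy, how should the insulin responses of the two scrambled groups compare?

I'll start with what a scrambled-control podocyte goes through. It recovers from transfection, then spends five days in either 11 or 30 mM glucose. On the stated assumption, the high-glucose cell clears damaged proteins and mitochondria more slowly throughout that time, and its insulin signalling suffers. Any fading of the siRNA or osmotic effect on insulin sensitivity is beside the point for this particular prediction.

Then both cells lose serum and glucose for two hours, and here I hesitate. That treatment lowers mTORC1 activity and activates AMPK, so it could restart autophagy just before the measurement. To erase the difference, however, it would have to both lift the suppression and repair its downstream consequences. Autophagosomes can form within tens of minutes, but clearing five days of accumulated damage and restoring signalling proteins should take considerably longer, and glucose withdrawal does not reliably produce strong degradative flux. I would expect some narrowing of the gap, with complete rescue likely only if insulin action tracks autophagy almost from moment to moment.

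I also wonder whether starvation could raise basal uptake enough to hide the insulin response. Transport would have to be nearly maximal before insulin arrived. Some rise is likely, but both groups receive the same short deprivation, and the wells without insulin will show how much it matters. Five days in high glucose may itself shift basal uptake, so I would examine the absolute insulin increment alongside the fold stimulation.

I therefore expect scrambled cells from 11 mM glucose to show a clear, probably modest, rise in uptake with insulin, and those from 30 mM to show a smaller rise. That difference alone would not prove that autophagy is the sole route. The supporting evidence would be that Atg5 knockdown, still effective on the assay day, blunts the response at 11 mM and leaves high glucose little further effect.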